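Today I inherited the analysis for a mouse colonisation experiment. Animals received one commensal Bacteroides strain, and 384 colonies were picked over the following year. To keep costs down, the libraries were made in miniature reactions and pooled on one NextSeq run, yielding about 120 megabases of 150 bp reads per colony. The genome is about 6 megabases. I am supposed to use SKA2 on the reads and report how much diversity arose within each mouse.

Dividing yield by genome size gives me only 20×, and uneven pooling will leave some colonies lower. At k=31, that means at most 16× in k-mers before the Q20 filter takes its share. Suppose the surviving counts are Poisson with a mean of 7. The default requirement of five observations would keep about 83% of sites in one colony and 68% in a pair. An alignment requiring presence in most colonies could lose most of its SNPs. I would mistake that for slow diversification.

My first job is therefore to run `ska cov` on typical and poorly represented wells. I will look at the fit and the dip separating errors from real sequence, then give `ska build` a matching `--min-count`. I anticipate 3, which should bring back around nine tenths of the variants.

Next I will check `ska nk` for totals near six million, since a deficit suggests dropout and a surplus suggests errors or contamination. I will also compare diversity and missing sites at adjacent cutoffs. If the ranking of mice shifts, I will cross-check by mapping. Depth and cutoff both go in my report.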